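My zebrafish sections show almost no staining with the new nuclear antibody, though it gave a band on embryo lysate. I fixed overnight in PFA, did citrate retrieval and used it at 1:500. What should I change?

My first suspect is an epitope still masked by the overnight fixation, so I would change the retrieval and use more antibody. Try 10 mM Tris, 1 mM EDTA, pH 9, for 20 minutes at about 95 °C, then let the slides cool in the buffer. This often works where citrate fails. Cryosections lift easily, so dry them well onto charged slides and use about 70 °C if they won't stay on.

In one run, compare citrate, pH 9 and, for cryosections, no retrieval, each with primary at 1:100 and 1:500 overnight at 4 °C. Poor access to the nucleus is the next possibility, so give all slides 0.5% Triton X-100 for 15 to 20 minutes, then block for an hour in 5% serum with 0.1% Triton. Include a section without primary and one with a nuclear antibody known to work in fish, such as anti-PCNA, ideally from the same host species as yours.

If that control also fails, look at your secondary, detection and tissue processing. If it works and yours improves, titrate from the best condition. Judge the signal by its overlap with DAPI, and use a far-red secondary if you can, because yolk and blood autofluoresce strongly in green.

If only your antibody stays blank, fix fresh embryos in 4% PFA for just 1 to 2 hours at room temperature and cut cryosections, or try Dent's fixative (80% methanol, 20% DMSO). Tyramide amplification is worthwhile once you have a faint but convincing signal. Check too that your sections cover a stage and tissue where the gene is expressed, using ZFIN, since a whole-embryo band could come from only a few cell types.

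Some antibodies work only on blots. Staining embryos injected with mRNA for a tagged version will tell you: if the tag is visible and your antibody still shows nothing, I would switch antibodies.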